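A microscopist who sees antibody fragments only on single HIV envelope subunits would naturally assume that they break the three-subunit assembly apart. More probably, their site is tucked behind neighbouring subunits while the assembly is closed, so intact assemblies go unlabelled.

Huntingtin clumps offer a companion case. One antibody draws only their outlines, suggesting vacant interiors, while another stains them throughout. The first site is probably less accessible inside, though nobody knows why. In both, missing label need not mean missing target.

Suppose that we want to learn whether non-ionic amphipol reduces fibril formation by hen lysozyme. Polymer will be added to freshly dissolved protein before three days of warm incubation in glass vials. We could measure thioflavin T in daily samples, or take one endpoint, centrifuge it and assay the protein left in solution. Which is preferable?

Match the parts:

| Case | Probe | Possible obstacle | False conclusion |
|---|---|---|---|
| Envelope | Antibody fragment | Adjacent subunits | Binding destroys assemblies |
| Huntingtin | Antibody | Unknown interior change | Cores are empty |
| Lysozyme | Dye | Attached polymer | Fibrils are prevented |

Only the treated vials contain this obstacle, so any masking would flatter the polymer.

With lysozyme, that remains a conjecture. With Aβ42 monomer, amphipol can permit abundant fibrils while thioflavin T barely rises, possibly by coating them. It also keeps detergent-formed Aβ42 oligomers fibril-free, and these opposite outcomes fluoresce almost alike.

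Choose centrifugation, and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). Because pellets can include other aggregates, also image treated and untreated samples by negative-stain electron microscopy once the control has fibrils. Before you claim inhibition, the treated sample should show fewer fibrils across several fields.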